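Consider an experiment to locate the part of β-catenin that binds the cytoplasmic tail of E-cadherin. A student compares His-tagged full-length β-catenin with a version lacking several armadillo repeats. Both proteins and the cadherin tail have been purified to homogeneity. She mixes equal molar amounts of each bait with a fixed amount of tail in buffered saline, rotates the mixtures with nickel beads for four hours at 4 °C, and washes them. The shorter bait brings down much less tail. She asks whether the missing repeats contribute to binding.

Before interpreting weak recovery by a deletion mutant, consider what else was in the tube. Mammalian lysate contains proteasomes, which ordinary inhibitor cocktails block poorly. A deletion can expose a region that invites degradation, so that the shorter bait disappears during a long incubation, even in the cold. The precaution in that setting is to add MG-132 at 20 µg/mL to every lysate alongside the cocktail. Co-expression also requires attention to inputs, because each bait may change how much partner the cells contain.

This student, however, combined purified proteins. Her reactions contain no proteasomes, and she set the amount of partner with a pipette. MG-132 is unnecessary, and the ordinary analysis applies.

She should quantify the tail in each eluate, subtract the amount retained by beads without bait, and compare the constructs at similar molar bait recovery. A reproducible deficit supports the conclusion that the deleted repeats contribute to binding, either by contacting the tail or by maintaining the fold that does.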